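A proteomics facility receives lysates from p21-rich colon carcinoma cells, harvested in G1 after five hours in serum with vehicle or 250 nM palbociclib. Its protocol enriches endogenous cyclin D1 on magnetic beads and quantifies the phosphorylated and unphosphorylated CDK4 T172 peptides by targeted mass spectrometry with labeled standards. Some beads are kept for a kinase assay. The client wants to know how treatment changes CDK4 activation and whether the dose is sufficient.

The usual approach treats a fall in cyclin D1-associated phosphorylation as the measure of drug action, but that quantity can hold steady at an effective dose.

To see why, let w be the share of cyclin D1-bound CDK4 carrying p21. Let b and u be the phosphorylated fractions of its p21-bound and p21-free forms. The cyclin antibody collects both, so the measured fraction is

F = w × b + (1 − w) × u.

In untreated cells, w is near one and F is close to b. CDK4 helps activate p21-bound complexes by phosphorylating p21 at S130, so palbociclib should lower b. Predicting that F follows assumes that the second term stays small. Treatment, however, apparently leaves the phosphorylated kinase p21-free, so that term can grow as the first shrinks. Washing should also remove the drug, allowing this kinase to work on the beads.

Each question therefore needs its own measurement.

1. Confirm the G1 harvest by DNA labeling. Judge and titrate the dose using phospho-pRb T826 divided by total pRb in whole lysate.
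2. Divide each lysate among cyclin D1, cyclin D3 and p21 enrichments, and quantify CDK4, cyclin and p21 in each.
3. Calculate phosphorylated peptide divided by the sum of both peptide forms, and activity divided by recovered CDK4. Report recovery, since ratios conceal redistribution.
4. Expect both ratios to fall with p21 and persist with the cyclins. If cellular phospho-pRb is suppressed, keep the dose. The p21 decrease alone is nonspecific, because CDK2 or CDK7 inhibition also produces it.
5. Include roscovitine throughout stimulation to show that a fall in F is detectable.
6. Deplete p21 from treated lysate and then enrich cyclin D1, where the active kinase should remain.

The last step matters because the redistribution is inferred from qualitative blots in one line. Recheck it for other inhibitors, longer exposures, scarce p21 or overexpressed complexes.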